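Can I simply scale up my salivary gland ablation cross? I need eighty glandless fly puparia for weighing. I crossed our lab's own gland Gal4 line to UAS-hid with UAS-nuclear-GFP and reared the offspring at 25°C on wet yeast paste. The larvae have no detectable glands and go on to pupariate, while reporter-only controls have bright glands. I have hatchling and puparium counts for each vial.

Yes, go ahead. Scaling up is futile when a supposed gland driver kills every larva with hid, as AB1, C147, T155 and 34B do, apparently by acting in vital tissues. That is when you would switch to GawB-derived hsp70-Gal4 without heat shock. Your animals lose their glands and still pupariate, so your line already passes the relevant test, although expression in dispensable tissues is still possible. Keep the same driver, food and temperature. Calculate the pupariating fraction from your counts, divide eighty by its lower confidence limit, and start with at least that many hatchlings.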